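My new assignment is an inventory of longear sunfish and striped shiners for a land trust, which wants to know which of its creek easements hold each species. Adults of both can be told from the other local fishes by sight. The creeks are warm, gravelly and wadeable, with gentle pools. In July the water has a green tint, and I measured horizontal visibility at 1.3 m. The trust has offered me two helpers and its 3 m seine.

Most people would take the seine, reasoning that a net doesn't need clear water. Yet seine detection declines with clarity too, so I wouldn't escape the penalty. For chub, dace and bass, snorkeling is often two to three times as likely to register the fish, and it can stay ahead near 1 m visibility. Pool depth, up to about 0.4 m, also helps an observer without helping the net.

I'll plan on snorkeling, then. Each easement gets a reach of 100 to 200 m, searched upstream in good light at about 2 m per minute, at least twice this summer. I'll log clarity, depth, current and temperature each time.

Extending this to my sunfish and shiner is an extrapolation, especially if the sunfish keep to root wads. To check, we'll use both methods on several reaches, swimming first so the hauls don't disturb the habitat. I'll estimate detection by species and method in an occupancy model, look at the intervals, and add visits or netting for either fish if it remains easy to miss.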